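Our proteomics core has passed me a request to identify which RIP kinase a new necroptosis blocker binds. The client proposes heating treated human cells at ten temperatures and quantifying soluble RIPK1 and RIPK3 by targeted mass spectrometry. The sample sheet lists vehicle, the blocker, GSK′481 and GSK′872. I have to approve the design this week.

Endogenous RIPK3 can melt just like vehicle with a real binder present, and GSK′872 behaves this way despite stabilizing the purified kinase. The evidence is limited to blots, but I cannot assume that changing detectors will supply a control. I will keep mass spectrometry for RIPK1 and decide RIPK3 on recombinant human kinase domain. That means a dye-based melt beside 30 µM GSK′872, then an ADP-detection assay beside 1 µM. Only if GSK′872 works in both, and the blocker in neither, will I call binding to that domain unlikely.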